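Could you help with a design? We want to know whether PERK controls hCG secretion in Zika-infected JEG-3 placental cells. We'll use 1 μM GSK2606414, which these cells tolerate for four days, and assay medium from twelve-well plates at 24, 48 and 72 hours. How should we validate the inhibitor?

Your tolerance window covers the usual worry about killing the cells. I'd look instead at equating what a reagent removes with what its target contributes, since any second process it weakens lands in the same total. Catalase, used to measure peroxide's share of honey's antibacterial action, also blunts another ingredient, methylglyoxal, and can inflate that share.

Your candidate is IRE1α. In Zika-infected A549 cells, this drug partly reduces its phosphorylation at 48 and 72 hours, though not at 24. Nobody knows why, and titration doesn't separate the effects. In JEG-3 this is only a suspicion, but if IRE1α supports secretion, PERK could look too important.

To settle it, blot PERK, phospho-IRE1α and total IRE1α at every sampling time, in mock and infected cells with and without drug. Don't rely on ATF4 or spliced XBP1, which can fade while the sensors remain phosphorylated. If IRE1α shifts, titrate at that time, and failing a selective dose, deplete PERK.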